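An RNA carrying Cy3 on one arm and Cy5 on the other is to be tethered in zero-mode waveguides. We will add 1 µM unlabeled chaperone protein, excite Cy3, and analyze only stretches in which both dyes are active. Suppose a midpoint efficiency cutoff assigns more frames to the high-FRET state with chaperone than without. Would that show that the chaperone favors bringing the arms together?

Unequal bleaching is the familiar concern, but frames with a dark dye are already excluded. A subtler matter is the dissolved molecule's exposure to a large surface, where weak attractions can build up a deposit that gets measured too. When acceptor-labeled protein coats a waveguide, it adds acceptor light with no loss of donor light, and an efficiency cutoff reports false high-FRET frames.

For that to happen, the deposit must carry the dye. Here both dyes belong to the tethered RNA, so any chaperone on the walls contributes no Cy5 signal.

The ordinary interpretation holds. Keep the midpoint cutoff, compare the high-FRET fractions, and take an increase as evidence that the chaperone favors a state with the arms close together.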